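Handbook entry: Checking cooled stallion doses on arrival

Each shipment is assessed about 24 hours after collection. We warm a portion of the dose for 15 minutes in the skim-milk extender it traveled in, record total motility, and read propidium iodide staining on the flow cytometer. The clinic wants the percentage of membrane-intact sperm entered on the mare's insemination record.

Motile sperm stick together in capacitating media, so gating out clumps leaves too many dead cells and understates membrane integrity. Such samples need a fixable viability dye, fixation and dispersal. These doses remain in milk extender, where that agglutination is not expected, so stain them live.

1. Record motility promptly, because it changes on standing.
2. Stain a diluted aliquot with propidium iodide, which enters damaged cells.
3. Gate single sperm, since they represent this dose fairly.
4. Report the dye-negative percentage beside motility. It should be similar or higher, because swimming sperm have intact membranes.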